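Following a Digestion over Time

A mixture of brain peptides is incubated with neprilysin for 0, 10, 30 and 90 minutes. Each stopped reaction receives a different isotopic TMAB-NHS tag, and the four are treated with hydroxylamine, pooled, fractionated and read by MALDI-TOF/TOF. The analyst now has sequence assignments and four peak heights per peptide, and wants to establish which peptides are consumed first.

Reading every falling peak as digestion can assign early cleavage to untouched peptides. Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, and each time point received its own reagent preparation, so chemical losses can differ between them.

Search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da). Then, by default, remove every peptide containing Cys, Tyr or His from quantification. Remove the unmodified forms too, because they lose the signal even when side products go undetected. Build time courses from the remainder, and report the excluded peptides as untested.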